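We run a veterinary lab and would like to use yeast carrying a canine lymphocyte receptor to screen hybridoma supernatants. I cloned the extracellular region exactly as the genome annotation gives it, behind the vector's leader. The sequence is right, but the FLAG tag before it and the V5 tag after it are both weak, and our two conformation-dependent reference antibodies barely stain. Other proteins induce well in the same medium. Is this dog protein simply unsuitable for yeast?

You cannot tell until you have tried different boundaries. Annotated extracellular regions sometimes include a short hydrophobic segment next to the membrane. It can suppress both tags and almost eliminate conformational binding, probably by trapping the whole fusion inside the cell. A native signal peptide can be similarly harmful, so check that yours is absent.

Look for hydrophobic residues past the end of the predicted domain, and make a version without them. An exon junction is a reasonable place to cut, as long as you retain the fold, its cysteines and the epitopes you want to screen for.

Induce the old and new versions side by side three separate times, setting voltages on one of your good displayers. Divide each geometric mean by the shortened construct's. If the original is lower in both FLAG and V5, the segment impairs display, and a larger antibody deficit suggests that it impairs folding too.

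Suspect an unstable fold if the tags recover but binding stays poor. The precedent is only one protein, so confirm the benefit before screening.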